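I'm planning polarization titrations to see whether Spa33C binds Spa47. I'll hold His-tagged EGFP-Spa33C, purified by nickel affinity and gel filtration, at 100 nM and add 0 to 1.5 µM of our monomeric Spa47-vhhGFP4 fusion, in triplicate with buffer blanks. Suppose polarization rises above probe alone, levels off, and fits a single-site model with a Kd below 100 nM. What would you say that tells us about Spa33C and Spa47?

The part that matters most is what is fused to your Spa47. vhhGFP4 is an anti-GFP nanobody that binds EGFP with roughly nanomolar affinity, so your titrant carries a tight binding site for the probe's tag. As it binds, the fluorescent complex becomes larger and tumbles more slowly, raising polarization until the probe is saturated. That will happen whether or not Spa47 touches Spa33C, and buffer blanks cannot correct for it. Spa47 itself might also stick to EGFP, but there is no particular reason to expect that, and it would be negligible beside the nanobody interaction.

The fitted Kd needs care too. With 100 nM probe and binding this tight, you are essentially titrating the available EGFP, so the curve should level off near one equivalent of active fusion. A simple single-site fit would return an apparent Kd of roughly half the probe concentration, about 50 nM, which matches your supposed result without any contribution from Spa33C.

I would therefore say the curve tells you nothing either way about Spa33C binding Spa47. It most likely shows the nanobody binding EGFP, and I would expect EGFP alone to give a similarly tight, saturating curve with your fusion. To test the real question, titrate Spa47 without the nanobody, with EGFP alone as a control, or keep the fusion and use Spa33C labelled with a small dye and lacking EGFP. Extend the range above 1.5 µM if you can, since a genuine interaction could be much weaker, and check that Spa47 stays monomeric there.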